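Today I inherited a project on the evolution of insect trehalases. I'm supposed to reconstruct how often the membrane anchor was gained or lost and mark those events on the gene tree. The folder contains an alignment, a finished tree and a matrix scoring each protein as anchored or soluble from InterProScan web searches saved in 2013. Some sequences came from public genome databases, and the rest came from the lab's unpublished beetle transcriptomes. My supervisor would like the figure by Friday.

The reconstruction will treat every "soluble" as an observation, so I need to know that each one was really tested. Around 2013, the website could return domains but omit helices for exact UniProt matches. Licensing was the reported reason, and stored results lacking TMHMM are the likely route. Our novel beetle sequences would have escaped this while the public ones might not. I could end up mapping database membership as evolution.

Here is my order of work.

1. I'll recode every negative that might have matched UniProt as undetermined, whichever database supplied it. The domain calls can stay.
2. I'll run TMHMM and SignalP directly on all the original, ungapped sequences. This matters most, because it gives every tip the same test.
3. If I can only use InterProScan, I'll turn off precalculated lookup and confirm that the predictors are included. Where lookup can't be disabled, I'll make one conservative substitution per working copy, clear of the ends, hydrophobic stretches and catalytic motifs. A new header won't help. I'll log the edits and keep them out of the alignment.
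4. For that route, I'll also submit a known UniProt membrane protein in original and edited forms. If only the edited form shows helices, that version has the problem. The omission is sparsely documented, so I can't assume a failure rate.
5. I'll check termini against transcripts and homologs, since a truncated model would give another false loss.
6. I'll score hits by position. A helix at the start may be a signal peptide, while a C-terminal one after the catalytic domain supports an anchor. "Predicted soluble" requires a complete sequence and a verified run finding no anchor.

Then I'll reconstruct ancestral states from the rebuilt matrix, leaving unresolved tips as missing data. Friday's figure will show only the changes supported by that version.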